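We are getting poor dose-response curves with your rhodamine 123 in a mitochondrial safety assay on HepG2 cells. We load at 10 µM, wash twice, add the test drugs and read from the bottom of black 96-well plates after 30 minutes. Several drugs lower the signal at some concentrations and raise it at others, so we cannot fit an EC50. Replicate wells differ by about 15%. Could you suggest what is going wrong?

The likeliest cause is self-quenching at 10 µM. Depolarization first brightens rhodamine 123 by releasing it from mitochondria, then dims the cells as it escapes, so one endpoint can go either way. To confirm, read an FCCP titration every minute for 30 minutes.

- For EC50s, treat first, then load about 0.5 µM dye, reducing this until FCCP only lowers the signal. Alternatively, use 20 nM TMRM left in the wells.
- Check drugs in cell-free wells, with and without dye, for fluorescence or quenching.
- If increases persist, suspect efflux pump inhibition or real hyperpolarization, and cross-check with oxygen consumption.
- Your 15% scatter may reflect cell loss, so wash gently and normalize to a Hoechst stain afterwards.

Include vehicle and 10 µM FCCP controls on every plate.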